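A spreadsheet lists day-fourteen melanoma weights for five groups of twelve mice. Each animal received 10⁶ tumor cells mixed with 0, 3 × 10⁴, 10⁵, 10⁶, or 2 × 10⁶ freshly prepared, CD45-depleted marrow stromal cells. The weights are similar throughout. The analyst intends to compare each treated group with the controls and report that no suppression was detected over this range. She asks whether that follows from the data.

Each group samples the response at one ratio, r = stromal cells / tumor cells. Suppression can be clear at r = 0.1, faint at 1, and absent at 2. It follows that sampling only high ratios can miss it, and the remedy then is less stroma. Here, however, r includes 0.03 and 0.1, so that gap does not exist and her plan stands. For each dose, she should report suppression as 1 − (treated mean / control mean), with a confidence interval. Laboratories obtain mixed results, so she should check reproducibility with another isolation.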